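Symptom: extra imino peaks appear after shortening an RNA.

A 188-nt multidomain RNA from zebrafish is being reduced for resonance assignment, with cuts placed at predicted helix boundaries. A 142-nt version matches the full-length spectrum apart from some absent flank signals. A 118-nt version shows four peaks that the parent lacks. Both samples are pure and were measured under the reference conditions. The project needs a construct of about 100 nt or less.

**Likely cause:** A leftover strand has paired elsewhere. Cutting further may restore native folding, so 142 nt need not be your minimum.

**Remedy:** Set the predicted boundaries aside. Build a 10-nt deletion ladder from both ends, then mix primers for asymmetric fragments well below 118 nt. Check each for gained peaks and lost core peaks. Where neighbours differ, even if both fail, lengthen the shorter by single nucleotides, since one residue can decide the fold. Then trim the opposite end. Rescue is not well established across RNAs, so verify your shortest match against the full-length imino NOESY.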